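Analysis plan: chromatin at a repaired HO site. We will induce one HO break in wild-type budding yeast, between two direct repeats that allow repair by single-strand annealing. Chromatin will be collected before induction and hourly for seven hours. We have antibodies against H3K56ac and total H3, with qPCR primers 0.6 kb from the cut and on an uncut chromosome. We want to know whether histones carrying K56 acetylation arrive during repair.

The natural first analysis is to look for rising H3K56ac per H3. Expect a roughly flat line, because sirtuins appear to erase the mark on arrival, even with the checkpoint active. We will therefore add a parallel culture containing 25 mM nicotinamide from before reassembly onward, and sample closely as the repair product appears. For each locus, we will divide H3K56ac IP/input by H3 IP/input and compare with the uncut start. A brief rise confined to the treated break will support deposition. Evidence on timing is limited, so a pilot will set the intervals.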